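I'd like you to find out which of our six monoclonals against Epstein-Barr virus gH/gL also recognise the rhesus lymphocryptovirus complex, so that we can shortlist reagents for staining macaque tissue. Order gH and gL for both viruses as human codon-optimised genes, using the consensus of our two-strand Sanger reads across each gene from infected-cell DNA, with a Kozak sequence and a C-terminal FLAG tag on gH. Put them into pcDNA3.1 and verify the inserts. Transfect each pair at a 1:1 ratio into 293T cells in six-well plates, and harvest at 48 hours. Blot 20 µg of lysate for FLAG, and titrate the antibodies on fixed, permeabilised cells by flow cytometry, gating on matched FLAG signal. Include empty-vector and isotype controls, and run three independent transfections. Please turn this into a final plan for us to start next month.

My main concern is a false negative caused by the rhesus construct. A sequence error seems unlikely, though. The gH and gL genes are unspliced and only about 2.1 and 0.4 kb long, so overlapping reads on both strands cover them comfortably, and a consensus from many templates will not carry scattered polymerase errors. Codon optimisation preserves the proteins, and insert verification catches synthesis mistakes.

FLAG reports gH alone, so could I be gating on cells that lack gL? A couple of micrograms of DNA supplies around a hundred thousand plasmids per cell, delivered in mixed complexes. Even if very few reach the nucleus, nearly all clearly positive cells should receive both. Each gH has its own viral partner, and the tag sits across the membrane from the ectodomain. Permeabilisation makes differences in surface delivery less important, while matched FLAG gates should absorb a severalfold expression difference.

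Cell supply is manageable too. Six antibodies at eight dilutions and 100,000 cells each need about five million cells per pair, so three wells should cover staining, controls and the blot. Fixation could destroy an epitope, but that would show as failure on the EBV complex rather than as species specificity. I cannot be sure that binding will survive tissue processing, but I only need a shortlist at this stage.

I will go ahead as written, ordering the four genes now and verifying the pcDNA3.1 inserts for next month. We will run three independent 1:1 transfections, harvest at 48 hours, blot 20 µg for FLAG and titrate all six antibodies alongside the empty-vector and isotype controls. Those with reproducible, dose-dependent binding to the rhesus complex will make the shortlist, ranked against their EBV curves at matched FLAG signal.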